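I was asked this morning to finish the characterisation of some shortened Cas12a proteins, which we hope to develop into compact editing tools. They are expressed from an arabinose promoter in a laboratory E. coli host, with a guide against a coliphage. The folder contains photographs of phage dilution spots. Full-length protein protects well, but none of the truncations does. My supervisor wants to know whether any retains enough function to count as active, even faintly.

Faint activity is exactly what these photographs could miss. Plaques develop over repeated infections, which probably swamp a feeble defence, so I should ask whether a plasmid can establish itself instead.

I need a compatible empty vector, a version with the protospacer and a Cas12a PAM, and a matched version with a known escape mutation. I'll induce protein and guide before preparing competent cells, including full-length and no-spacer controls. Each plasmid goes into its own aliquot at about 10 ng, followed by selection, across at least three independent batches.

From colonies per microgram, I'll calculate log10(empty / target) per batch and subtract the no-spacer value. Full-length protein must clearly reject the target, and the escape plasmid must match empty vector throughout. Any repeatable, target-specific loss keeps a truncation in play. I'll mark one undetectable only if its confidence interval includes zero and excludes my provisional margin of 0.5. Unclear ones get repeated.

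Support for the extra sensitivity is slim and comes from Cascade, so I'll run a known weakened Cas12a through both assays to check.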